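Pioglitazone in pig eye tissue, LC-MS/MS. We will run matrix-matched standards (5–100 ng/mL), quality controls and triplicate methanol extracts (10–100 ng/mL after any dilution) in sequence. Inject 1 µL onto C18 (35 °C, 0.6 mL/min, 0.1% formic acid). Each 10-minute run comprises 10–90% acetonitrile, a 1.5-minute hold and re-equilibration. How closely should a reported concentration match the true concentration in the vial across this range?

I'm looking for anything that would make a sample respond differently from a standard containing the same concentration. Extraction recovery doesn't enter into it, because the question concerns what is already in the vial.

One difference is the preceding injection. Carryover depends on run order, so calibration wouldn't reliably cancel it. The worst case for an extract is 10 ng/mL immediately after 100 ng/mL, where a 10% error requires 1% carryover. A properly working autosampler typically carries over roughly 0.1% or less, which would add 0.1 ng/mL. That is 1% of the lowest extract, or 2% of the lowest standard. The largest injection contains only 100 pg, and pioglitazone should elute well before 90% acetonitrile, after which the hold passes another 0.9 mL through the column. I see no reason for unusual retention, and the usual blank after the top standard would show it.

The other difference I'd consider is the matrix. Matching the standards should cancel most ion suppression, although a diluted extract contains less matrix if it is diluted with solvent. With only 1 µL injected and a gradient separating the drug from salts and most lipids, suppression should be small to begin with, so the mismatch should also be small. Diluting with blank extract removes it. Any gradual change in response as matrix accumulates in the source would appear in the quality controls.

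I therefore expect reported concentrations to track the true vial concentrations throughout 10–100 ng/mL, to roughly 5–10%. That is within the usual acceptance limit of 15%, or 20% at a 5 ng/mL quantification limit. Scatter may be a little greater at the bottom, but I wouldn't expect meaningful upward bias from earlier injections.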